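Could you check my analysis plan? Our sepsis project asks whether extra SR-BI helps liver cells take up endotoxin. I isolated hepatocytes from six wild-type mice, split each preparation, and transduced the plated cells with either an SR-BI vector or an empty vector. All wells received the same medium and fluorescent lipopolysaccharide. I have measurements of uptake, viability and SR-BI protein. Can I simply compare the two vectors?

Compare uptake between vectors within each preparation, using a paired analysis with the donor mouse as the unit. Confirm overexpression and similar viability, then report the difference with its confidence interval.

In living mice, excess liver SR-BI can deplete adrenal cholesterol and blunt corticosterone during sepsis, so survival comparisons need steroid and vehicle arms in every genotype. Your cells acquired the extra receptor after isolation and share one medium, so adrenal function cannot differ between conditions. You need no steroid arms, and the empty vector is the right control.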